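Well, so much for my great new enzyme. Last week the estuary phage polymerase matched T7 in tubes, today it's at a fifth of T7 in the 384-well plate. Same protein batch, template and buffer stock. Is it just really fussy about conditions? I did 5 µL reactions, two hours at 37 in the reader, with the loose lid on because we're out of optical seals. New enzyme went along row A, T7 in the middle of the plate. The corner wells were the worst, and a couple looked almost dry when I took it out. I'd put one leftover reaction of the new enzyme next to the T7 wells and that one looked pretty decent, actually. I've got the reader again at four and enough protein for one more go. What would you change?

This looks like evaporation, and your enzyme is probably fine. Edge wells dry fastest, and 5 µL under a loose lid has little to spare. Your dry corners and the decent reaction beside T7 both point to position.

For four o'clock, I'd change these things:

- Seal the plate. Borrow an optical seal, or press on foil or PCR film and remove it for an endpoint reading. If you need kinetics, clear film may work, but check its background first.
- Keep reactions at least two rows and columns from the edge, and fill the surrounding wells with water.
- Alternate the new enzyme and T7 in neighboring wells, with three or four replicates each and a no-enzyme blank.
- Use 10 to 20 µL if protein allows, even at the cost of a replicate, and spin the plate briefly.
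- Reserve enough of each mix for a capped tube at 37 °C, so you get an answer whatever the plate does.

If you can't find any seal, incubate everything in PCR strips with a heated lid and transfer to the plate just to read.

If the enzymes match again, you're done. If yours lags only in the sealed plate, suspect sticking to the plastic and try 0.01% Tween 20 next time. If it lags in the tube too, check how that aliquot was stored.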